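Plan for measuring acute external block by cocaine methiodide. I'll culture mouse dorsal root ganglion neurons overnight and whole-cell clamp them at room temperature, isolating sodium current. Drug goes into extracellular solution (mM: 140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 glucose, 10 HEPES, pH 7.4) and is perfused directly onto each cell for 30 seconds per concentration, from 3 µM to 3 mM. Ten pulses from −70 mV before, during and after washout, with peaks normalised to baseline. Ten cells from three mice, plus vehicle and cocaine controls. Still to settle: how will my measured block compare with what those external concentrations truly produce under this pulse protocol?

The measured block should closely match what those external concentrations really produce under this protocol, within ordinary cell-to-cell scatter.

Could the HEPES solution mask the drug's action? It would have to bind or destroy much of the compound, or compete with it at the channel. HEPES at 10 mM is a hydrophilic buffer routinely present when local anaesthetic block is recorded, and it has no plausible way of sequestering a quaternary ammonium drug to that extent. Cocaine methiodide is permanently charged, so its ionisation does not depend on the buffer. Ester hydrolysis at pH 7.4 and room temperature is slow relative to these applications, so solutions made fresh for the session will be near their nominal concentrations. The cocaine control will also show that block is detectable in the same solution.

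Direct perfusion should exchange the solution around a cell within seconds, making 30 seconds ample for acute external action. Vehicle and washout recordings will show any rundown, and identical pulse trains keep the comparison with baseline fair.

I expect much weaker block than with cocaine, because the charged derivative crosses membranes poorly and the local anaesthetic site is reached mainly from inside. That would be a true property of external application. I'll keep the solution as written and plot fractional block against concentration for both drugs, reporting the IC50 as greater than 3 mM if block never reaches half.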